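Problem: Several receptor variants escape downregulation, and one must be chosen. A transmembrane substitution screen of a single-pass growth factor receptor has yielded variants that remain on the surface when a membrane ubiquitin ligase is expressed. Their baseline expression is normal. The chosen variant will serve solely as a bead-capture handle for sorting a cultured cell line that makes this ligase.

Diagnosis: Resistant transmembrane mutants become misleading when they are used to argue that a ligase requires the native residues. An introduced residue may simply interfere, so that argument calls for replacing the entire segment with a featureless helix. A capture handle involves no such inference. It only needs to stay on the surface, which is what the screen measured, and either cause of resistance will serve.

Action: Choose directly from the existing variants.

1. Retest each one individually in the intended cell background, alongside wild type.

2. Obtain geometric mean staining with the ligase (P), without it (M) and from receptor-negative cells (B). Compute susceptibility as 1 − (log P − log B)/(log M − log B).

3. Favor a variant that scores near zero and stains brightly while the ligase is present.

4. Confirm that the beads recover those cells and that staining holds over the usual culture period.

Record the variant as resistant under these conditions and proceed with sorting. No additional helix constructs are needed.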